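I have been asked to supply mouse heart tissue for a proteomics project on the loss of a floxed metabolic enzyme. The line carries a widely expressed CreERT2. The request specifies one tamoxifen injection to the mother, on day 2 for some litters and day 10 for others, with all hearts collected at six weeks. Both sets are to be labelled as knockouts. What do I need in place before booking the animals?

Each lysate will average over cells that recombined and cells that did not, and a fixed dose does not fix that mixture. For kidney Pkd1, measured deletion through milk slips from around a quarter of floxed alleles on day 2 to about one in a hundred by day 10. Cre activity or locus accessibility may shift with age. I need the figures for our enzyme's gene in heart.

I'll pilot both days in separate litters, with about three Cre-positive flox/+ pups per day from different mothers, plus uninduced animals, all collected at six weeks. Droplet PCR will give me R, the copies inside the floxed region divided by those outside. With R0 from wild type, percent deletion is 200 × (1 − R/R0).

Any excised circles still present will pass for intact alleles, so both groups also get a calibrated junction assay. For day 10 it must reach 1% or below, which means merging wells to 100 positives and defining background with undeleted hearts.

I'll book the pilot now, and order day 10 proteomics only if those hearts show adequate deletion, comparable to day 2.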